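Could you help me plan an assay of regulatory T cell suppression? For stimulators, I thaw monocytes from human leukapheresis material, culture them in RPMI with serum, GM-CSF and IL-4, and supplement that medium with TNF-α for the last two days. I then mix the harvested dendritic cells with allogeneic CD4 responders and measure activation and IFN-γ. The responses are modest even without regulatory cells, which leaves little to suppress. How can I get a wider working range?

The T cell response to TNF-α-matured dendritic cells depends on whether IL-4 was present while they matured. Continued IL-4 lowers CD86 and HLA-DR and can reduce the responders' IFN-γ by half or more. Rinsing at harvest comes too late to prevent this.

1. At the end of differentiation, recover the cells, including those in suspension, and pellet them.
2. Rinse by centrifugation in two or three large volumes of unsupplemented RPMI. Be thorough, because traces of IL-4 can impair maturation, as judged by CCR7.
3. Culture for 48 hours in fresh RPMI containing 10% serum, with 20 ng/mL TNF-α and 1000 U/mL GM-CSF as the only added cytokines.
4. Verify CD1a and DC-SIGN, then compare CD83, CD25 and CCR7 with immature cells. Do not accept a batch on CD83 alone.
5. Titrate stimulators against responders before introducing regulatory cells.

This advice has a small evidence base, and your thawed material needs its own check. Initially, mature part of each donor's batch with IL-4 and test both versions against the same responders.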